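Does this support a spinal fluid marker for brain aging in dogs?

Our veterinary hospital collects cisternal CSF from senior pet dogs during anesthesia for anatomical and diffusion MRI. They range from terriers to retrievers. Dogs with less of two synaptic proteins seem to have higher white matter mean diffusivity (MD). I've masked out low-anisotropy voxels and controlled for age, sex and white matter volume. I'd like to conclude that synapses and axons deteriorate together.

Best answer: Look at the ventricles before concluding that. Their size varies considerably with age and breed. Roomier ventricles may lower protein concentrations by dilution and raise apparent MD because neighboring voxels include rapidly diffusing fluid. Neither your mask nor white matter volume rules this out.

1. Segment each dog's ventricles and intracranial cavity.
2. Regress total ventricular volume on intracranial volume and convert the residuals to z-scores, V. This accounts for head size.
3. See whether V tracks each protein and regional MD.
4. Add V to your existing model, keeping the same dogs. Do this separately for both proteins in every region, since one may be more sensitive.
5. Give the old and new protein slopes with confidence intervals, plus the fraction lost, 1 − new/old.
6. Repeat without any cognitively impaired dogs.

If little is lost, the association is independent of ventricular size. If much is lost, you cannot distinguish it from ventricular enlargement, though true degeneration might underlie both. This reasoning comes from limited human evidence, so your refits are how you learn whether it matters in dogs.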